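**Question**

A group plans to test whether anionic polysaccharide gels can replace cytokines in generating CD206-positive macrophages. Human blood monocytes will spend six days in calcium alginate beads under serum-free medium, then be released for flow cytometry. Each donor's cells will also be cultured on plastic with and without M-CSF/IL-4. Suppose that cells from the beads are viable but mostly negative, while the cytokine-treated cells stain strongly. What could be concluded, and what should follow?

**Model answer**

The usual worry about a negative result, a failed antibody or unresponsive donors, is removed by the strongly stained controls.

The weakness is that one material stands in for an entire class, defined by a single shared property. Cells can react very differently to members of such a class. Failure with one member therefore says little about the others unless the shared property is known to govern the response.

Alginate is the representative here, and it owes its charge to carboxylate groups. The group could conclude that these beads are a poor replacement for cytokines. Extending that to all anionic polysaccharides would wrongly exclude a material that works. Carboxylate is a reasonable suspect, but alginate also differs from cellulose gels in backbone and structure, so it cannot be convicted on this result.

On cellulose nanofibrils of similar stiffness and substitution, the kind of anion strongly affects induction. About 80% of cells become positive with phosphate, compared with 40% for carboxylate and 25% for sulfate. The mechanism is unknown and the donor evidence is small.

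The group should next test phosphorylated nanofibrils at about 0.5%, beside carboxylated ones adjusted to the same storage modulus at 37°C, retaining both controls. To keep dilution minimal, they should blend one volume of 10× PBS with 19 of gel, and then one volume of concentrated cells with 20 of that blend.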